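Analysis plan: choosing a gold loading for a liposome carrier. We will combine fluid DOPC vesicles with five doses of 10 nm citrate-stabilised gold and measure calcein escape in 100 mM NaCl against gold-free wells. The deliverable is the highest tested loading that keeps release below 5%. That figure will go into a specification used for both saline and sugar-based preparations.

Loading limits will be derived separately for each medium. This gold makes DOPC leak rapidly in combination with NaCl, while neither does much alone, so a quiet saline blank cannot justify a universal limit.

One vesicle batch will receive the whole dose series, including zero, in saline and in NaCl-free medium containing 500 mM sucrose and 3 mM citrate. We will subtract each medium's zero-dose signal and normalise to the Triton maximum. We expect negligible release in sucrose. The specification will list two loadings, each the highest tested dose below 5% release in its named medium.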